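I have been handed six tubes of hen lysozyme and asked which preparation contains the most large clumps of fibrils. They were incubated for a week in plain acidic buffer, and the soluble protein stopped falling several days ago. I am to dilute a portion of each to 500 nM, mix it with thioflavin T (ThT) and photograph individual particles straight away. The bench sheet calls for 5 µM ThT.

Ordinarily I would just follow the sheet, and the weakness of that habit is that a staining concentration may be unsuitable for protein that is still assembling. ThT at 10 µM can curb the aggregation of dilute full-length p53, whereas 1 µM shows the particles without significantly affecting it. For a live time course, I would start at 1 µM and look for the lowest detectable level that matched a control grown without dye.

But when does this lysozyme meet the dye? It aggregated in plain buffer, and the reaction levelled off days ago. The ThT goes in moments before the picture, so it cannot have influenced how much formed. There is no growth period to protect, and an inhibition series would answer nothing I have been asked.

I will use 5 µM as written. I will mix and pipette all six identically, keep the staining time and exposure constant, and include a blank of buffer and dye. Then I can count the large clumps with one size threshold and rank the tubes.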